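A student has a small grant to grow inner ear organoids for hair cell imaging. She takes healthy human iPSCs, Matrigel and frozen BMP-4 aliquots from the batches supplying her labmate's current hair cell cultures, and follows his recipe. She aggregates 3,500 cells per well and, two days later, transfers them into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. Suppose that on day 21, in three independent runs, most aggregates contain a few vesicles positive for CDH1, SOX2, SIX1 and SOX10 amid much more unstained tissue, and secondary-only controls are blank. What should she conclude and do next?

A few epithelial vesicles within a much larger mass of other tissue is the expected appearance of an inner ear organoid at day 21. These cultures also generate abundant mesenchyme and some neural and epidermal tissue, so a mostly unstained aggregate does not imply poor induction. For hair cell imaging, what matters is whether otic epithelium forms reliably, and here candidate vesicles appear in most aggregates across three runs.

Mistaken identity is conceivable, since none of the markers is exclusively otic. Neural tube-like cysts express SOX2, but would not normally combine it with CDH1 and SIX1. Neural crest expresses SOX10, but does not form CDH1-positive vesicles, and epidermal cysts should lack the full combination. All four markers in vesicular epithelium therefore make otic identity very likely. The blank controls exclude autofluorescence and stray secondary binding, and although they do not validate the primary antibodies, coincident staining confined to the expected structures is hard to explain as an artefact.

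The BMP-4 dose could also be questioned, because 1.25 ng/mL is low and the optimum may vary with the cell line and protein lot, although results on this are mixed across labs. However, the same cells, Matrigel and BMP-4 batches already give her labmate hair cells with this recipe, and her own vesicles indicate that early induction worked. A titration would spend a small grant on a problem she shows no sign of having. Some risk remains that the vesicles will mature unevenly, but further staining at day 21 would do little to predict that.

She should conclude that otic induction has very probably succeeded and carry the remaining aggregates forward on her labmate's recipe unchanged, imaging hair cells at the age when his cultures normally show them.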